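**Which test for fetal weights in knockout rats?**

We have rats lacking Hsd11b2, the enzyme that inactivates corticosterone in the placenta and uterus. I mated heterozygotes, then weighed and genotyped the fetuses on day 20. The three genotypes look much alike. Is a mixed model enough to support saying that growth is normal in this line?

**Best answer:** You need another control first. Every fetus had a heterozygous mother and may have shared excess corticosterone with its neighbors. If the whole litter is small, comparing siblings cancels that out.

Run fresh intercrosses alongside wild-type × wild-type matings from your colony, matching age and parity. Keep the two wild-type groups separate. Null minus wild-type sibling estimates the fetal genotype effect. Wild-type sibling minus offspring of wild-type parents estimates the shared effect, with dams as replicates. Add them for the total departure from normal. Whether your rats have a shared effect remains to be measured.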